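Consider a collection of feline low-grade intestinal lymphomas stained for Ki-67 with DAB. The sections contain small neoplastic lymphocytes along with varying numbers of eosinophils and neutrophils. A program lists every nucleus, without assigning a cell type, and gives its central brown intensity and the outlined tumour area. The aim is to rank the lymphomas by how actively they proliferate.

Let area A contain T tumour cells, scoring positive at rate p, and G other cells, scoring positive at rate q. The measured fraction is

(pT + qG)/(T + G) = p + (q − p)G/(T + G).

Unstained bystanders therefore dilute it. However, granulocytes can stain weakly and nonspecifically, and once q exceeds p, they inflate it. In an indolent tumour, p is small. Positive density, (pT + qG)/A, still contains the false term qG.

To shrink that term, we must lower q. Because the unwanted staining is mostly pale, a darker threshold should remove proportionally more false positives than true ones. This gives

score = strongly stained nuclei / tumour area in mm².

Start with strong below 70, where 0 is darkest and 255 lightest. Adjust on inflamed sections until granulocytes are excluded while clearly labelled tumour nuclei remain.

Pale cycling cells are lost too, so retain all intensity counts and percent positive. Repeat the ranking without cases whose inflammatory cells exceed 10% of tumour cells, flagging those as unreliable. Tumour specificity remains an assumption until checked by double labelling.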